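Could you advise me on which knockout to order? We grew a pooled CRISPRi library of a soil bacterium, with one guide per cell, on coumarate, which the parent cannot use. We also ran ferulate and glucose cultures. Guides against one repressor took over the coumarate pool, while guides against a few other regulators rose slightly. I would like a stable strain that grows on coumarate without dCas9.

Order three strains together: the leading deletion, a partner deletion, and the double. Against a stalled population, even feeble growth lets a guide take over, and single guides cannot reveal whether a second repressor still restricts the pathway.

Choose the partner among the slightly enriched regulators. Look for strong enrichment on ferulate, none on glucose, and a neighboring operon supplying complementary steps. It may be needed even if its own deletion does nothing. Support for this is limited, so compare all three with the parent on coumarate, and keep a single if it matches the double.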